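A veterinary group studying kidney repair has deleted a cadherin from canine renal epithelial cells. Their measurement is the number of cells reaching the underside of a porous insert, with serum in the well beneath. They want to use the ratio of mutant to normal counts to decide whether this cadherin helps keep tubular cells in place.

Most people would put freshly trypsinised cells straight over serum. Suppose, though, that free cells cross with probability p, joined cells with a lower probability q, and a fraction f of controls are joined. If mutants behave as free cells, the ratio is p / [(1 − f)p + fq].

Dissociation or sparse seeding pushes f towards zero, giving a ratio of one however strong the restraint. To raise f, seed around 120,000 cells/cm², starve on the insert for 12 hours, and only then supply serum below. Kidney cells may respond differently, so verify their junctions by staining.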